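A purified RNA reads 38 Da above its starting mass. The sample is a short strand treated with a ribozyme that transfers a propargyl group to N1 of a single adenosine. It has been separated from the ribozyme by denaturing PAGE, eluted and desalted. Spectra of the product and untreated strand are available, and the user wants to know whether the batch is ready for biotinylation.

Compare the measured difference with +38.02 Da, the ordinary increment for one propargyl group, and accept the product if it agrees within instrument tolerance. No correction for the workup is needed.

Gel purification changes the expected mass when the propargyl group sits on adenosine N3. That adduct takes up water to give a ring-opened formamide at +56 Da, then sheds its formyl group, so it enters the workup at +38 Da and leaves at +28 Da. The aminoimidazole formed keeps a reactive alkyne, although it can escape notice at 260 nm. N3-methyl and N3-allyl groups give only partial conversion.

This ribozyme modifies N1, and the N1 isomer is stable through the purification. A shift that remains at +38 Da is thus the normal sign of success, and the absence of a +28 Da peak calls for no investigation.

Check the spectrum for leftover starting RNA as you would for any batch. Then carry out the copper-catalysed reaction with biotin azide and confirm conjugation by a gel shift against unclicked material.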